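It is easy to assume that a tadpole nobody feeds must be growing on yolk alone. Yet larvae in apparently clean water can have full guts, perhaps from swallowing microbes or debris. That material may add weight and make yolk seem a more efficient fuel than it is.

What an experimenter withholds, a living system may obtain anyway. The group that supposedly gets nothing then has to be examined like any other.

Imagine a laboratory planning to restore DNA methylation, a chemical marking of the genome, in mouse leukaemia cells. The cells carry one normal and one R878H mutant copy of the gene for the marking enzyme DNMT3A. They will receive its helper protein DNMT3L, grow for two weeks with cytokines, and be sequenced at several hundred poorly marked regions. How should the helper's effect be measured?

Like the tadpoles, these cells have a supply that nobody gave them, although theirs is internal: the normal gene copy. A before-and-after comparison could award its work to the helper.

Non-leukaemic marrow cells of this genotype regain some methylation in two weeks of culture even when given an empty vector. Culture probably keeps their DNMT3A high, since cells lacking it scarcely change. Whether leukaemias behave this way needs checking. The laboratory should first compare starting cells with empty-vector cells grown for the full fortnight. Any rise leaves less to rescue, and halving the gap roughly quadruples the samples required. It should then keep that control in every run, and credit DNMT3L only with the gain above it.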